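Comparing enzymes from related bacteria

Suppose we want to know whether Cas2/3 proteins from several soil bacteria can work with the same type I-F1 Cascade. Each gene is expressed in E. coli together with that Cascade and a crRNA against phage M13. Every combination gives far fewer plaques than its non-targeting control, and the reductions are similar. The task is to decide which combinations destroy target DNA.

These plates cannot decide it. Type I-F1 Cascade can suppress M13 unaided, so an incompatible enzyme may look fully functional.

Build a strain with Cascade and the crRNA but no Cas2/3. Transform every strain with a multicopy plasmid bearing the protospacer and PAM, and separately with a non-target plasmid. Plate with inducer and selection for all plasmids, then divide non-target by target colonies per microgram. Cascade also partly hinders transformation, so count an enzyme as active only when its ratio clearly exceeds that of the Cascade-only strain across at least three independent experiments.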